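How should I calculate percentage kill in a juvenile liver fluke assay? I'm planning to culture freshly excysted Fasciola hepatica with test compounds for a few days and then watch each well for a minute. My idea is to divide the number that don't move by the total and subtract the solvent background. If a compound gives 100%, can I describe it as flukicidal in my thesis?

That calculation gives percentage immobilised. Report it as motility inhibition, with survival "not determined", until you have tested viability.

The difference can be enormous. With newly excysted Italian-strain juveniles in culture, niclosamide, its ethanolamine salt and MMV665807 abolish movement, but most flukes stain alive three days into treatment. Your compounds and strain might or might not do this, and staining a few wells will tell you.

Include solvent-only flukes and killed ones. A sensible first attempt at the latter is a susceptible strain given 40 µM triclabendazole for 72 hours.

Right after your last observation, rinse the same animals three times in phosphate-buffered saline at 37°C. Add 60 µL per well of 0.5 µg/mL fluorescein diacetate plus 4 µg/mL propidium iodide. Image after 20 minutes at 37°C, protected from light.

Flukes showing only green are viable, and those showing only red are dead. Record unclear ones separately. Troubleshoot if the solvent wells aren't green or the killed wells aren't red. Use "flukicidal" only when stain-confirmed deaths exceed the solvent control across replicates.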